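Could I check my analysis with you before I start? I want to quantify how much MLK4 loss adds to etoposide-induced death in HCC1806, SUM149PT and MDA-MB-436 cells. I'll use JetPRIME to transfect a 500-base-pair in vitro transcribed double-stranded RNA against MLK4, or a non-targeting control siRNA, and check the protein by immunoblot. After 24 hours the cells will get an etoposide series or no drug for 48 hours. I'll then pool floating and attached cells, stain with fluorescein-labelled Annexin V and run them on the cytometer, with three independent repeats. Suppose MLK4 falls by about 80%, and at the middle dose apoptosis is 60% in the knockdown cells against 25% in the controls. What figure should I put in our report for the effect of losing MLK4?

Mammalian cells treat long double-stranded RNA as a sign of viral infection. A 21-nucleotide siRNA largely escapes notice, but a 500-base-pair duplex activates PKR, OAS/RNase L and sensors such as MDA5, shutting down translation, inducing interferon and promoting apoptosis. Dicing it might also silence some unintended genes, but that is minor beside this sequence-independent response.

Your short control won't provoke the same reaction, so the two arms differ in antiviral signalling as well as MLK4. That could plausibly explain the whole gap, and even the 80% protein loss could partly reflect general translational shutdown. Subtracting the no-drug values won't rescue it, because the antiviral response can itself sensitise cells to etoposide.

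So I wouldn't report any figure for MLK4 loss from this design, including the 35 percentage points. Switch to two or three independent MLK4 siRNAs, matched to the control in length and concentration, ideally with rescue by resistant MLK4. Then, for each line, report etoposide-induced apoptosis above the no-drug baseline in knockdown cells minus the same quantity in controls.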